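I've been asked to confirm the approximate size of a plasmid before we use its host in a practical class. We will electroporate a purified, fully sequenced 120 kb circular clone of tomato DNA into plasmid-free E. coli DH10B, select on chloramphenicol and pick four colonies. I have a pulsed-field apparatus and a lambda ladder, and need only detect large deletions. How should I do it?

I'd be taking one band to mean one kind of molecule, which is risky wherever different molecules can travel together. In an unknown isolate, a circle can wait in the well until S1 nuclease opens it, then run on top of another plasmid of similar length, so that two are counted as one.

That needs a second plasmid. This host brings none, and we're supplying a single clone whose circularity is already known. There is nothing for it to hide behind.

Ordinary S1 sizing will do. I'll make plugs from each colony's culture, treat slices with S1, run them beside the ladder, and keep a clone with a single plasmid band near 120 kb.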